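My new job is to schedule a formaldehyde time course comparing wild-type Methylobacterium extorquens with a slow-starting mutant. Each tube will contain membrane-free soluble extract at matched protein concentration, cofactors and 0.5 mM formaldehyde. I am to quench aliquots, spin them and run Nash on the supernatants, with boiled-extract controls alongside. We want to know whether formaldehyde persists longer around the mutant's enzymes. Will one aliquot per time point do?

Formaldehyde might disappear by evaporation or by sticking to protein, but the boiled controls will estimate that.

I pause at using a supernatant to say what enzymes are exposed to. With intact cells, that reading depends on how readily material crosses the envelope, and a lagging mutant can flood its medium with formaldehyde while staying normal inside. I would then need dense cultures, Purpald assays on bead-beaten pellets, and viability counts.

That ambiguity requires a barrier with a separate pool behind it, though, and these extracts have no membranes. The liquid I sample is the liquid in which the enzymes work.

One aliquot per tube at each time will do. I'll prepare three independent extracts per strain, stagger the starts so that every quench falls on time, and compare the decay curves from the Nash readings as planned.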